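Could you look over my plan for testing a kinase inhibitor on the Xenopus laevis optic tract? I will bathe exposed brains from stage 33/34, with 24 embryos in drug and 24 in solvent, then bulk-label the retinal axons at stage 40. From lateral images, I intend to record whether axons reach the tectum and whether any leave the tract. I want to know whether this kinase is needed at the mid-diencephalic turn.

Most people would start with those two scores, but a defective tract can pass both. Disrupted signaling can stop many axons at the turn while the rest reach the tectum by the correct route. The tract then narrows by roughly half past the bend. Angle and length may miss this too if they describe only the successful axons.

Keep your scores and add a width ratio. Fix landmarks, tract edges and the measurement endpoint on pilot controls, then blind your images. Measure W1 across the turn, perpendicular to the tract, and W2 at the widest point beyond it. Calculate W2/W1 for every well-filled brain, including those with an innervated tectum. Set W2 to zero if nothing passes, and count tracts that never reach the turn separately.

Compare with the solvent group, which should be near one. Inspect both widths and record bundling, because spreading at the turn lowers the ratio and spreading beyond it can conceal a stall. If W2 is smaller and axons end at the turn, read that as pointing to stalling, and examine a later stage for catch-up.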